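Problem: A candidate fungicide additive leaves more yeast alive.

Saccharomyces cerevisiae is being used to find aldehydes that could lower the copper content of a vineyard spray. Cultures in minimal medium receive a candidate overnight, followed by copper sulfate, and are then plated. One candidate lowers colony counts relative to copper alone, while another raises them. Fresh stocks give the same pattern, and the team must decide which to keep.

Likely cause: The overnight schedule may be deciding the ranking. An aldehyde can sensitize cells to copper on one schedule and protect them on another. In cultured *Mycobacterium tuberculosis*, methylglyoxal sensitizes when added with copper but appears to protect when added first. Para-hydroxybenzaldehyde sensitizes with a day's lead but appears to protect without it. Any single schedule can therefore discard a useful compound.

Remedy: Retest both candidates with both timings in the same run.

1. Find a dose of each aldehyde that leaves yeast counts unchanged by itself.
2. Divide one washed culture into a pretreatment set and a simultaneous set. Give each its own untreated, copper-only and aldehyde-only controls, with equal time in minimal medium.
3. Add aldehyde to the appropriate pretreatment wells 24 hours before copper.
4. The next day, add copper to both sets, giving the simultaneous set freshly diluted aldehyde at that moment. Use several copper concentrations, because the partly lethal dose drifts between runs.
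5. After equal copper exposure, plate from undiluted through about 10⁻⁶, so that either a rise or a fall in survival is countable.
6. For every schedule and copper dose, calculate I = log10(combination / aldehyde only) − log10(copper only / untreated). Values below zero indicate sensitization, and values above zero indicate protection. Treat counts below the detection limit as bounds.
7. Accept a result only if aldehyde alone is harmless, copper alone leaves countable survivors, and the sign repeats with independent cultures.

Keep any candidate that reliably sensitizes on either schedule, and record that schedule beside its result.

Limits: The bacterial evidence covers two aldehydes in one strain background, and the size and cause of the protection are unknown. Only your own comparison can establish what happens in yeast, and performance on vines needs separate testing.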